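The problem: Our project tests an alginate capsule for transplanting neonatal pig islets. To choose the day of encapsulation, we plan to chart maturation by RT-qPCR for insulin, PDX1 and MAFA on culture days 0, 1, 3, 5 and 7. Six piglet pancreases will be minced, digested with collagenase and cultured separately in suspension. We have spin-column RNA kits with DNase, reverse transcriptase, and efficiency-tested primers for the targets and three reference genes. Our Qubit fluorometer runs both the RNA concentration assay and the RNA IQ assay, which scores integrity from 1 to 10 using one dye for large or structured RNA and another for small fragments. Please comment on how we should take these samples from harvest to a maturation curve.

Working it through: The straightforward route is to extract, accept samples with good IQ scores, normalize to your reference genes and read a rise as maturation. That requires early and late samples to be comparable, which the culture itself puts in doubt.

Fresh pancreatic digests are mostly acinar tissue, rich in RNase, and much of it dies during the first week. Damage could therefore be worst on days 0 to 3. Would IQ reveal it? The assay reports dye binding, and nicked ribosomal RNA can remain folded, so it might score well after messenger RNA has been cut. I cannot say that happens in your samples, but nothing you have listed verifies the score. Short amplicons and reference genes cancel some damage, although unequal transcript losses could still bend the curve.

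Even intact RNA leaves a larger problem. As acinar cells disappear, beta cells supply more of the total. If their share rises from 5 to 20%, all three targets could rise about fourfold without any cell maturing. Three reference genes would not correct this, since they report the whole mixture. Real maturation probably occurs too, but neonatal pig islets generally take weeks to mature, so I think enrichment is likely to explain much of the first week's rise.

Genomic DNA and amplification efficiency are already covered, and six separate cultures give you proper biological replication.

I would pellet each aliquot briefly, homogenize it immediately in guanidinium buffer with reducing agent, and freeze it. Extract each piglet's series together with DNase and use the Qubit for concentration. Judge integrity on a denaturing gel or borrowed capillary instrument, starting with one full series before processing the others. Reverse-transcribe equal inputs, normalize to the geometric mean of the references, and model log expression by day with piglet as a blocking factor.

Fix a parallel aliquot at every harvest to count the insulin-positive fraction. Then choose the encapsulation day from that fraction together with MAFA relative to insulin, describing any rise that merely tracks beta cell abundance as enrichment.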